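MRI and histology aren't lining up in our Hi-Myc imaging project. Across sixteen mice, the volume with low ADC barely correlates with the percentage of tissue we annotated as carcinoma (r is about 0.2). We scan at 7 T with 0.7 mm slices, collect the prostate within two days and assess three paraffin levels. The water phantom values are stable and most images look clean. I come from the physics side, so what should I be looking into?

My best bet is that ADC and your annotations measure different things. ADC falls as cells replace fluid-filled lumens, and in Hi-Myc mice that happens extensively in PIN, the precursor lesion confined to ducts. Carcinoma is defined by invasion, often far below your resolution. I would check the following, in order.

1. Start with what was annotated. On the existing slides, measure PIN plus carcinoma, lumen fraction and nuclear density in QuPath. If these track ADC better, the MRI is probably working and reporting cellularity. This is the quickest test and needs no new animals.

2. Make the quantities and locations comparable. You are correlating an absolute volume with a percentage from three sections, each about 5 µm thick. Use the low ADC fraction of the gland, and compare lobe by lobe, since disease is mainly dorsolateral and ventral. Fractions also reduce the effect of processing shrinkage.

3. Inspect the mask. Small lobes span few 0.7 mm slices, and poorly suppressed fat, urethral muscle and seminal vesicle can contribute low values. Draw regions on T2 images, exclude edge voxels and try median ADC, which avoids an arbitrary threshold.

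4. Check the raw diffusion images. A stable water phantom doesn't test motion, distortion from rectal gas or tissue signal near the noise floor. Aim for an SNR above about 5 at the highest b value, and fit over roughly 100 to 800 s/mm² to limit perfusion effects.

Look at the scatterplot too. With sixteen mice, an r of 0.2 has a 95% interval of roughly -0.3 to 0.6, and a narrow range of tumour burden would weaken any correlation.

For the next cohort, fix the prostate intact with the urethra as a landmark, ink one side, and section in the MRI plane with at least one level per slice. If matching remains difficult, an ex vivo scan of the fixed specimen makes a useful registration bridge.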